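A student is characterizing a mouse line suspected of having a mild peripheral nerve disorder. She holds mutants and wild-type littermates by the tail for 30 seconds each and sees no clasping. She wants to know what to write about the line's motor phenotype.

**Can she record the phenotype as absent?**

She can write only "no clasping within 30 seconds". Mildly impaired mice may start narrowing after a minute or two, while most wild types remain spread through six.

**What should she do next?**

She should video one approved, continuous six-minute suspension, ending early for distress, and measure the between-hindlimb angle blind at 1–2 and 4–5 minutes.

**Which result matters most?**

A smaller late angle than in littermates suggests mild impairment. Evidence for this timing is limited, so she should examine the other minutes too.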